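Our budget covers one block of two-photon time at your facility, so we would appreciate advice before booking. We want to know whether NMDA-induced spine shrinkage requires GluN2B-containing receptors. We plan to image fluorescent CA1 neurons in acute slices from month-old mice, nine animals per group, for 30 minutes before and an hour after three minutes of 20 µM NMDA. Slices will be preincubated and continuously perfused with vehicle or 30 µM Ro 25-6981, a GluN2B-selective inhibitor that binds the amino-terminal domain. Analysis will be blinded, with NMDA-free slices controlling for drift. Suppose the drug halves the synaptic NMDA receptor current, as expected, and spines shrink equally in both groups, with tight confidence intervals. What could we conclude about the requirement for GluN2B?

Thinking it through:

Equal shrinkage with tight intervals would be hard to blame on noise, provided the animal is your unit of analysis. Blinding and NMDA-free slices cover scoring bias and drift. Poor drug access is also unlikely, given continuous perfusion and a halved synaptic current.

The remaining half of that current matters more. At this age, many CA1 receptors contain both GluN2A and GluN2B, and Ro 25-6981 inhibits these mixed receptors only partly. Some surviving current therefore still passes through GluN2B-containing receptors, and if bath NMDA drives shrinkage well past its threshold, that could be enough for a full response.

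Even complete inhibition of their current would leave a deeper problem. Ro 25-6981 binds the amino-terminal domain and reduces channel opening, while NMDA still binds at its separate site and the cytoplasmic tail remains available to signalling partners. NMDA receptors can drive spine shrinkage without ion flow, through agonist-induced conformational changes and downstream p38 MAP kinase. GluN2B could therefore be indispensable while the drug leaves its relevant action intact. Your current measurement would not reveal this, because it reports only conduction. I cannot be sure that this route dominates in your slices, but it is a serious possibility, and it predicts the same result as GluN2B being unnecessary.

You could confidently conclude only that shrinkage under this protocol does not need the Ro-sensitive portion of the current. Whether it requires GluN2B-containing receptors would remain open. With one block available, I would postpone booking and use it to compare control neurons with neurons lacking GluN2B after sparse postnatal deletion, first confirming the loss and checking that baseline spine sizes are comparable. Preserved shrinkage in those cells would be real evidence against a requirement.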